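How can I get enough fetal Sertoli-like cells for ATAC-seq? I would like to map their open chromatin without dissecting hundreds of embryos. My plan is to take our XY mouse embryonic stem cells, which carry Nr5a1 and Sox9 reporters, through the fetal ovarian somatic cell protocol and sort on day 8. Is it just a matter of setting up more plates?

**Best answer:** More plates would mostly give you more female-like cells. Even with a Y chromosome, this protocol produces high Foxl2 and almost no Sertoli-like cells, and extra FGF9 makes no notable difference.

Follow it until day 4, counting from aggregation of the epiblast-like cells, with 14 μM CHIR99021 for the first two days to induce Nr5a1. Then add the WNT inhibitor IWR1 at 20 μM, with 20 ng/mL BMP4 and 2 ng/mL FGF9. Give a few wells vehicle instead.

On day 8, look for more Nr5a1-high, Sox9-high cells than with vehicle, and for higher Amh and lower Foxl2 in the Nr5a1-positive fraction. Cultures stay mixed, so sort PDGFRα-negative, double-high cells. Such cells support spermatogenesis to the haploid stage in cultured testes, although that is established for just one reporter line.

Why isn't the Y chromosome enough? Nobody knows for sure. Sry expression may be too weak, or WNT activation may linger.

Pilot one plate, and scale up with IWR1 once Amh and Foxl2 both move the right way.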